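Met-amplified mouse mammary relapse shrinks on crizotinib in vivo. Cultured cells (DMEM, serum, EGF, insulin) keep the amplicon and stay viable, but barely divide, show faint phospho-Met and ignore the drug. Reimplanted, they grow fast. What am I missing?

My best bet is missing HGF. Amplified Met can still need ligand, which stroma supplies in vivo and serum, EGF and insulin may not replace. That would leave crizotinib little signal or growth to inhibit. Not all amplified lines need HGF, so check yours.

- Serum starve overnight, add 50 ng/mL mouse HGF for 10 to 15 minutes, and blot for phospho-Met and total Met. Strong induction blocked by crizotinib supports this.
- Compare growth over five to seven days with 0, 10, 50 and 250 ng/mL HGF, each with and without 500 nM crizotinib. EGF and insulin can stay, but omit them to check for bypass if cells grow through the drug.
- If HGF does little, try Matrigel or tumor fibroblast coculture, since matrix or other stromal signals may be needed.

If HGF restores growth, add the lowest effective dose routinely to an early passage, and to new cultures from first plating. Confirm dependence with capmatinib, since crizotinib also hits other kinases.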